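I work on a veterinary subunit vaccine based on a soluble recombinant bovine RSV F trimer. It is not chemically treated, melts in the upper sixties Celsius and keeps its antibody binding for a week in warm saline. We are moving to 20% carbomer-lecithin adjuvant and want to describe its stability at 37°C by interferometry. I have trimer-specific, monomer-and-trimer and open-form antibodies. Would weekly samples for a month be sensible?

Concentrate on the first three days. With unfixed HIV Env trimers, this adjuvant can abolish trimer-specific and monomer-compatible binding together in that time, regardless of good buffer stability. Whether F behaves likewise is uncertain, but weekly sampling could give you only blanks.

1. Sample your formulation at 0, 2, 6, 12, 24, 48 and 72 hours, alongside saline and adjuvant-only controls. Dilute late samples as little as practical.
2. For the first two antibodies, report 100 × response / untreated starting response within the linear range. Their ratio would conceal shared loss. Report open-form binding directly.
3. Run native gels, because trimer can disappear without open forms appearing.
4. If loss is rapid, try saponin complexes, which leave Env about half its binding after a week. Alternatively, fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. Titrate fixative against your antibodies, deplete open forms by affinity and repurify by size exclusion.
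5. Retest fixed and unfixed protein together, extending the schedule if binding persists.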